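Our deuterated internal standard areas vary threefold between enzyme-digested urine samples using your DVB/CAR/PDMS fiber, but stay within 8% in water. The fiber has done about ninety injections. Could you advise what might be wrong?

The likeliest cause is a matrix effect, since 8% in water suggests the fiber is still sound. Run five aliquots of one pooled digest, bracketed by water standards.

- If replicates agree, differences between urines are changing partitioning or competition for the coating. Dilute fivefold and shorten extraction to 10 to 15 minutes.
- If they scatter, standardize pH, salt (about 0.3 g/mL) and equilibration time, and check vial seals during digestion.
- If areas decline, including in water, suspect fouling. Recondition as directed, and replace the fiber if response stays low.

Variable areas can be acceptable when each analyte has its own labeled analogue, so check spike recovery in several urines. If competition persists, try PDMS or, for phenols, polyacrylate, accepting lower sensitivity for very volatile compounds.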